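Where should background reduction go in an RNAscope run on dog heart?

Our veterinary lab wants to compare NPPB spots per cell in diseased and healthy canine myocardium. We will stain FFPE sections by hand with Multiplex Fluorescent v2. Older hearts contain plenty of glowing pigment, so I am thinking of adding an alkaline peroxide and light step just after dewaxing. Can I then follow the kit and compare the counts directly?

You could end up reporting low NPPB in hearts that simply stained badly. Bleaching before hybridization makes RNAscope staining worse, though that knowledge is anecdotal. The alkali might degrade RNA, or the trouble might be oxidation or excess processing on top of retrieval and protease.

The main fix is to bleach after amplification, while there are still no dyes on the slide for it to destroy.

1. Do the normal pretreatment, hybridize your probes, and finish AMP1, AMP2 and AMP3.
2. Give the slides a quick PBS rinse.
3. Put them flat in a transparent dish of PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide.
4. Stand the dish on a white lightbox for 30 minutes.
5. Rinse generously with sterile deionized water and then wash buffer.
6. Continue with each channel's HRP reagent and fluorophore.

This gives automatically countable spots on 5 μm FFPE human kidney tumor sections stained by machine. Whether it carries over to dog heart or hand staining is an open question, as is its performance with scarce transcripts, so run a pilot.

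Cut adjacent sections and stain them with a canine POLR2A positive control and the dapB negative control. Bleach one set after AMP3 and leave one unbleached. If you still favor the early step, add a third set treated that way. Use the same imaging and spot detection settings throughout, and record background and spots per cell. Take each set's dapB count away from its POLR2A count, because pigment granules can pass for spots.

You are looking for dimmer background, undiminished corrected counts and clean dapB. Should the late bleach cost you counts, try a briefer one in the same place and repeat the pilot, since it may no longer clear enough background.

Leave bleaching out if the untreated spots are easy to read, and take your pick if both timings pass. Otherwise, bleach your study slides between AMP3 and HRP for a time that passed.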